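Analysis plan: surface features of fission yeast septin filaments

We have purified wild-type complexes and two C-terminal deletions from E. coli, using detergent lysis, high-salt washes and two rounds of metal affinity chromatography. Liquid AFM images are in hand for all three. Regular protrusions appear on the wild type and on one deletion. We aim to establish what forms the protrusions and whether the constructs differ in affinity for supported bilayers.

Periodic protrusions arise when a filament repeats either a bulky domain or a site that holds other material. Deleting the domain removes the protrusion in both cases. For septins, that material may be host lipid, which can apparently persist through detergent, salt and successive columns. The evidence is indirect, so our assignment will depend chiefly on chemical analysis of every construct, with each procedure validated on these complexes.

**Morphology.** We will record fusion and spreading into 4–5 nm patches in samples given no lipid. Volumes, with allowance for tip broadening, will be compared with the candidate domain's mass multiplied by 1.2 nm³ per kDa.

**Composition.** Every batch and a buffer blank will undergo chloroform and methanol extraction. Mass spectrometry will target phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and the lysis detergent, which could itself form clusters.

**Amount.** Phosphorus will be measured in the washed organic phase to exclude nucleotide. A lipid spike will give recovery, and standards will give the detection limit. We will report r, the recovery-corrected moles of phospholipid divided by moles of complex.

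**Removal.** Where lipid is detected, immobilized protein will be washed with CHAPS before tag cleavage. After dialysis, we will reassess r and complex integrity, then image the protein before and after adding lipid back.

**Affinity.** Constructs will be compared only at low, similar r, ideally below the number of binding sites, since identical purification does not guarantee identical loads. Whether retained lipid alters affinity is unknown, so we will measure binding before and after removal.

**Interpretation.** Loss of protrusions from intact, washed complexes, followed by their return with lipid, will count as strong support for lipid. Negative sensitive assays together with constant, domain-sized volumes will favor protein. Features that fuse and depend on a domain but lack chemical confirmation will be reported as putative co-purified lipid clusters.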